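Put a short DNA repeat, all by itself, in front of a reporter gene, and a mutant of the cancer protein EWS/FLI may barely switch it on. Leave that repeat within its natural promoter, and the same mutant can look fully active. Neighbouring factors possibly make up for its weakness.

Now take antibodies against the malaria parasite's coat protein. They get white cells to swallow live parasites at doses far too low to work on beads carrying that protein. The densely repeating natural coat may help, although handling differences could also contribute.

In each case, the tidier test leaves out the surroundings and reports too little activity. Keep that in mind as you judge this plan.

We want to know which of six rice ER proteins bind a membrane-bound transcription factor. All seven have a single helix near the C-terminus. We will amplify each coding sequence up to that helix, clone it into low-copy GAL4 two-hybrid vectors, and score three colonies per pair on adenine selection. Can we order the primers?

Look at where those primers stop. Once again we are measuring a piece out of context, and context can supply extra contacts or line partners up. Our soluble domains are the lone repeat and the coated bead. The missing surroundings are the anchors and their membrane, which may help the proteins meet or bind. So the error would be false negatives, conceivably for all six.

With the antibodies you would adjust the dose, but here you must change the constructs. And here is something that no analogy could tell you: ER proteins with their tail anchors intact can interact selectively in ordinary GAL4 two-hybrid, while removing an anchor can wipe out the signal. So order one more reverse primer per gene, running through the native stop codon. Make full-length baits and preys, with GAL4 at the N-terminus, your primary test. Run the deletions beside them, and include an unrelated tail-anchored ER protein, since soluble controls cannot expose sticky helices.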